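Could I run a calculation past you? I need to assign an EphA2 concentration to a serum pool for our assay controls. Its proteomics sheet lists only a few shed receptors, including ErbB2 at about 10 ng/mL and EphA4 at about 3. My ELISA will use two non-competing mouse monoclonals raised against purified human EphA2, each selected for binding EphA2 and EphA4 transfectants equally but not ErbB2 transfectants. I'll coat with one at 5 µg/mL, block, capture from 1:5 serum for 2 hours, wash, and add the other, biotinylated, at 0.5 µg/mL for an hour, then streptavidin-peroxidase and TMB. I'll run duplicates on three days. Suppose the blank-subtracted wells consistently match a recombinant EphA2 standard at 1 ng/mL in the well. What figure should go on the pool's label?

The arithmetic gives me 1 ng/mL in the well times five, or 5 ng/mL in the pool. If that label were wrong despite clean blanks, good standards and agreement over three days, I would look at what the sandwich actually captures, since none of those checks identifies the protein.

Both antibodies were selected to bind EphA4 as well as EphA2. A sandwich gains specificity when either antibody rejects a relative, but here neither does. Because they bind intact transfectants, their epitopes are extracellular, so shed EphA4 should be both captured and detected. The ErbB2 counter-screen makes that protein an unlikely contributor, even at 10 ng/mL, but says nothing about discrimination within the EphA family.

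Is there enough EphA4 to matter? At 3 ng/mL it supplies 0.6 ng/mL in the well, about 60% of the apparent signal if the responses are equal. Even at half the response it would supply 30%. Subtraction suggests roughly 2 ng/mL EphA2, but equal cell binding does not guarantee equal ELISA response, the proteomics value is approximate, and a short list does not exclude other cross-reacting EphA receptors.

I would not label the pool as 5 ng/mL EphA2. For now I would write "5 ng/mL EphA2-equivalent immunoreactivity, includes EphA4", treating about 2 ng/mL as only a rough estimate of true EphA2. To assign a real value, I would remeasure with at least one EphA2-specific antibody, confirming that recombinant EphA4 gives no signal, or use targeted mass spectrometry with peptides unique to EphA2.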